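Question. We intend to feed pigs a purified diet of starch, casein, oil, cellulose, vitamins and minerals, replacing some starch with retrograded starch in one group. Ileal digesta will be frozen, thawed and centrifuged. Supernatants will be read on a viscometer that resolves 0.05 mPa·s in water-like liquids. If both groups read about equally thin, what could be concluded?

Model answer. An insensitive instrument is the obvious worry, but this one resolves small differences in thin liquids. The samples also pass through the cold, which can suppress a signal that relies on something staying dissolved. Chilled carotenoid extracts can read low in this way, probably because the pigments crystallise. Likewise, frozen digesta can lose the thickening due to cereal β-glucan, probably by aggregation, until heated to 80°C.

That artefact needs cereal β-glucan, and none of these ingredients supplies it. Nor does heating uncover a comparable effect of retrograded starch.

The ordinary procedure and reading therefore stand. Thaw, spin and measure at a fixed temperature and shear rate, and conclude that retrograded starch made no detectable difference to the viscosity of these supernatants.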